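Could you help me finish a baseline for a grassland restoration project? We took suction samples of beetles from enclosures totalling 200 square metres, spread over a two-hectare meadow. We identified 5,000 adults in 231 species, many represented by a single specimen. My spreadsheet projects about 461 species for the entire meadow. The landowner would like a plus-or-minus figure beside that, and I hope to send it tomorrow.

A quick answer using Fisher's species-count variance would be about ±12, which is roughly four times too narrow. That variance levels off at α ln 2 and ignores that you sampled only 1% of the meadow.

First test the logseries fit by chi-squared, expecting about twice as many singletons as doubletons. Then work from your counts, s = 231 and n = 5,000, and areas, a = 200 and A = 20,000.

Solving s = α ln(1 + n/α) gives α ≈ 50, so ω = aα/n ≈ 2. The total, S = α ln(1 + A/ω), matches your 461 and leaves U = S − s ≈ 230 species unseen.

With x = a/(a + ω) and X = A/(A + ω), calculate:

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x) ≈ 520.

The standard error is about 23, so send 461 ± 45 as the 95% interval. Explain that it assumes a logseries throughout the meadow and omits clumping. Field validation of such projections extends only to doubling the sampled area.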